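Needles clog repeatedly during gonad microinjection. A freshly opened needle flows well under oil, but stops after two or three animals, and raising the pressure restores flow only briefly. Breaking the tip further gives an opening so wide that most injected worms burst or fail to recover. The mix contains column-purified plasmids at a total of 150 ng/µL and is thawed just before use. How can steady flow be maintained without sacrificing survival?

The likeliest cause is fine particles in the mix, such as silica from the columns or precipitate from thawing, which pack into the tip as liquid flows. Spin the thawed mix at top speed, at least 13,000 g, for 10 to 15 minutes and move the upper portion to a clean tube. Load about 0.5 µL from the top, and spin again if the session runs long. Your 150 ng/µL is a normal concentration. If clogging persists, use a 0.22 µm spin filter, or ethanol precipitate the DNA and redissolve it fully in filtered injection buffer. Keep capillaries and loading tips covered against dust.

The next possibility is bacteria or worm tissue sticking to the tip. Let animals crawl on an unseeded plate before mounting, use fresh oil, and keep slight positive pressure between injections so that nothing is drawn in. Give a short pulse after each withdrawal. Gently dragging the tip across the agarose pad often removes an external plug.

A long, fine taper also blocks easily and bends against the cuticle. Pull a somewhat shorter one and open it to roughly 1 µm by barely touching a coverslip edge under oil with the pressure on. Around 30 psi is a reasonable starting point, adjusted until the gonad fills smoothly over a second or two.

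To tell these apart, pulse a fresh needle into oil 20 to 30 times without touching a worm. If it blocks, repeat with filtered buffer alone. Steady flow with buffer implicates the mix, while another blockage points to the glass or needle shape. If it blocks only after entering animals, work on worm cleanliness and holding pressure.

Load several needles at the start, and replace any that a clearing pulse won't fix instead of breaking it wider. For survival, use well-fed young adults, enter at a shallow angle, and get each into recovery buffer or M9 within a few minutes, before it dries out.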